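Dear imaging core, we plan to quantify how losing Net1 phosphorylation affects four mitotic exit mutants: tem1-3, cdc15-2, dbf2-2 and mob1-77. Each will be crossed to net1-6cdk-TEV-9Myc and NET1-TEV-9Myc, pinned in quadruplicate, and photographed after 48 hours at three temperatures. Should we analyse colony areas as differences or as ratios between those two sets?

Either calculation assumes that a shared label has the same effect on two different molecules. But a label alters contacts in ways that depend on its carrier, so it need not cancel. When dye-labelled peptides assemble into fibers, their apparent mixing can change with which peptide bears which dye, probably because each is perturbed differently.

Your two carriers are normal and mutant Net1. Any effect requiring both Myc and the substitutions would survive normalisation and be scored as a phosphorylation effect.

That could reverse your conclusion. The tagged allele reportedly worsens cdc15-2 and dbf2-2, whereas untagged net1-6cdk suppresses all four of your mutants. The tag evidence is thin, and the mechanism is unknown.

Before crossing, please copy only the substitutions into native NET1 by scarless replacement. Sequence the whole gene, as recombination may bring across only some sites, and verify the native stop. Then send several untagged double mutants with their single-mutant siblings, and we will compare log colony areas on either side of each growth limit.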